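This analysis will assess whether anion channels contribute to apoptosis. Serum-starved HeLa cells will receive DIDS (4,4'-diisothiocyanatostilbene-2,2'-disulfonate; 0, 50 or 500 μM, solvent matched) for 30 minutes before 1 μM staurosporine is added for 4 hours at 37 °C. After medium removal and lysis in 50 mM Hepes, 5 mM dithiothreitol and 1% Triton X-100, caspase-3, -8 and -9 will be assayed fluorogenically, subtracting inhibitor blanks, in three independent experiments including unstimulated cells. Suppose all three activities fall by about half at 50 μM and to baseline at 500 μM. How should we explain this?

The attraction of DIDS is that its two sulfonates largely keep it outside intact cells, where it can block anion transport. However, it also has two isothiocyanates that react with thiols and amines, and caspases depend on a catalytic cysteine. Serum-free medium provides little protein to soak it up, dying cells may admit it, and Triton finally removes the barrier altogether.

You remove the medium but describe no wash. As a rough estimate, 20 μL left behind in 200 μL of lysate would give 5 or 50 μM DIDS, plus whatever was associated with the cells. Even after assay dilution, that far exceeds the likely nanomolar caspase concentrations. Your 5 mM dithiothreitol should scavenge much of the reactive compound, but thiol adducts can be reversible, and it will neither undo lysine modification nor necessarily prevent noncovalent inhibition. Direct inhibition could therefore be large enough to matter. The parallel loss of all three activities cannot distinguish it from an upstream block, especially as caspase-3 also cleaves the other substrates.

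DIDS also absorbs near-ultraviolet light and fluoresces blue, which matters with coumarin substrates. Inhibitor blanks remove its added fluorescence but do not correct lost excitation light. At diluted carryover concentrations, this could trim the signal but is unlikely to abolish it.

I would report that DIDS lowers measured caspase activity, without attributing this to anion channels, because direct enzyme inhibition could produce the same pattern. Separating them needs a test. Add DIDS to lysate from cells given staurosporine alone, spanning the carryover and treatment concentrations in your usual buffer, and run free fluorophore standards alongside. Loss of activity with unaffected standards would establish direct inhibition. Also wash treated cells and blot for PARP cleavage after lysis straight into SDS. A channel role would need protection in those cells, reproduced by channel knockdown or an unrelated, nonreactive blocker.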